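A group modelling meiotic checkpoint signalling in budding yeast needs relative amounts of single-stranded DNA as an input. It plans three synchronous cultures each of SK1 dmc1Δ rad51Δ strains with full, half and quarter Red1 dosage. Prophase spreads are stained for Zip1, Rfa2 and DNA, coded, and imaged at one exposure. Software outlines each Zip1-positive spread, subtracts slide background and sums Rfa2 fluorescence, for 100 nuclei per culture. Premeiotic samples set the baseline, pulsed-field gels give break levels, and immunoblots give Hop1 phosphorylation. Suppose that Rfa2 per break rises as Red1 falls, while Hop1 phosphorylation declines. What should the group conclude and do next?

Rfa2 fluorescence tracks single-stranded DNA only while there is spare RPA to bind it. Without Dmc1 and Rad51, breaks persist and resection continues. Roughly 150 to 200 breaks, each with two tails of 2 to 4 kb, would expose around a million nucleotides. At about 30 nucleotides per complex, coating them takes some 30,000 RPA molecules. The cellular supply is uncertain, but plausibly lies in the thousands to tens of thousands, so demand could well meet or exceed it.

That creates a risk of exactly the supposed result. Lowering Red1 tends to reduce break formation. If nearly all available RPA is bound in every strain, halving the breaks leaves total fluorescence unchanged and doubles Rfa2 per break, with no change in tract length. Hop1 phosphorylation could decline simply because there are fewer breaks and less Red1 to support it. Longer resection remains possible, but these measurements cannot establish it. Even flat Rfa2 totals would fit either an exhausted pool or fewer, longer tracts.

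A ceiling would hide DNA that is present, but the opposite error needs considering too. Would a meiotic nucleus with no resection really give no signal? Premeiotic cells cannot answer that, and a sum over the whole spread accepts fluorescence wherever it lies.

The answer had to be found at the microscope, as nothing in the design predicts it. Spreads often carry large RPA clumps where DNA staining is weak, even when breaks cannot be resected. In dmc1Δ rad51Δ cells, these grow more frequent with less Red1, so they could mimic or exaggerate longer resection. Viewing the Rfa2 channel over the DNA channel will reveal them.

The group can report reduced Hop1 phosphorylation, but should infer nothing yet about tract length. It should score clumps apart from chromosomal foci in the coded images, then measure single-stranded DNA by restriction-protection qPCR at a few hotspots in all three strains. That assay escapes both clumping and saturation, so its estimates per break, multiplied by break levels, should feed the model.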